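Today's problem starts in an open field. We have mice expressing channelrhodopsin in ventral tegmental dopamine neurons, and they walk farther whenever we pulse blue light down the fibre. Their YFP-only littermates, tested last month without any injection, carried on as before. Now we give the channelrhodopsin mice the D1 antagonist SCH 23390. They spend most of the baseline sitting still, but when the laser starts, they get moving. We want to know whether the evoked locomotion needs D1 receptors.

Before you answer, tell me what a YFP mouse does when the laser starts and it has that same drug on board. You don't know, because last month it was undrugged. A drug can change how an animal responds to light delivery itself, and the resulting movement can be large enough to pass for a surviving optogenetic effect. Your light-off periods won't expose it, since it only appears with the light on.

So bring those littermates back. This matters more than anything else I'll say. You need opsin and YFP mice, each under vehicle and under drug. Every mouse can have both injections, in counterbalanced order with a washout. Use one off, on, off schedule, and match light power and previous exposure.

For each session, subtract baseline distance per minute from light-on distance per minute, and call that Δ. Keep it in centimetres per minute, because a few steps from a nearly motionless mouse make an enormous percentage.

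Look at the YFP mice first, and compare their Δ under drug with their Δ under vehicle. Don't pool the two, or you may average the artefact away.

Next, within each treatment, calculate S = mean Δ(opsin) − mean Δ(YFP), with a confidence interval. To ask whether the drug weakened the effect, test S(drug) − S(vehicle). That is the group × drug × phase interaction, and you should choose your group sizes for it using pilot variability.

You may say the effect survives only when S(drug) is reliably positive. If both groups rise and the interval is wide, the question stays open. With today's data, we can say only that locomotion rose and that a nonspecific light response cannot be excluded.

Shield the connectors too, and consider drugged sessions without the laser to check for drift. Perhaps flashes rouse a drowsy mouse, but that explanation and the benefit of shielding are untested. The evidence for this artefact is narrow, so let your own drugged controls tell you its size.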